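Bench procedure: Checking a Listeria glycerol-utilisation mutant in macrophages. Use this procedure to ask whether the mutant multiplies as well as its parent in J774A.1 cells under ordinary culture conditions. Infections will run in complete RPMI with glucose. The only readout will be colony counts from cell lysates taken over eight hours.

1. Keep the glucose. It causes misleading blanks when 13C-glycerol is traced into amino acids in this infection, but colony counting involves no tracer, and withdrawal can harm the macrophages.
2. Infect matched wells with equal inocula, so that the strains are comparable.
3. Wash and apply gentamicin as usual to suppress extracellular bacteria.
4. Inspect the monolayers before each lysis and plating, because host loss distorts counts.
5. Divide each count by that strain's earliest count to allow for uptake, and compare the growth curves.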